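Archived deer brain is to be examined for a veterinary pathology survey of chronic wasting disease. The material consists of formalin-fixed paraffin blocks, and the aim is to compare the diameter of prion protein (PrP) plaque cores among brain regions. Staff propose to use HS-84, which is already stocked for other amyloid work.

1. Test core labelling before staining the series. HS-84 leaves PrP cores dark and illuminates their surroundings in fixed human cerebellum with the F198S mutation. That failure is established only there, but it means a glowing deer plaque needs a closer look.
2. From each region, stain adjacent sections with HS-84, thioflavin S and a mid-region PrP antibody that recognises deer PrP. The last two establish where the cores are independently of the dye on trial.
3. Include tissue known to take up HS-84, to verify the reagent, and an unstained section, to define background.
4. Select plaques sectioned through their centres and grade core and rim separately. A grazing cut through a bright rim can pass for a labelled core.
5. Repeat with fresh reagents or other sections if the control fails or no core is confirmed, since such a run cannot judge the dye.
6. Choose by the cores. The comparison reveals whether they are missed, without explaining why. Retain HS-84 where they outshine background, and use thioflavin S where they stay dark beside a bright control.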